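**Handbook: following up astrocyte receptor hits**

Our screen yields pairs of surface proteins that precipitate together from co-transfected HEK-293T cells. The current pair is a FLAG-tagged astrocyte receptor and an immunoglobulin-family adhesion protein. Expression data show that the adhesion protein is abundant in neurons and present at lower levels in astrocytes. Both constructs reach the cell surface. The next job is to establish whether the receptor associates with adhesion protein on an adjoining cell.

1. Check the host for endogenous adhesion protein. The receptor may need it in its own membrane to capture a neighbour's copy, so receptor-only cells can give repeatable false negatives.
2. Make Myc and HA versions of the adhesion protein, using cytoplasmic tags that spare binding motifs. Reserve HA for neighbours so that its origin is certain.
3. **Mix receptor-plus-Myc cells with HA cells.** This is the essential condition because it restores the astrocyte's arrangement. Also mix receptor-only cells with HA cells, since how often the added copy matters is unknown.
4. Combine populations 24 hours after transfection and culture for 48 hours to allow contact.
5. Repeat the essential mix without receptor, without the HA construct, and with populations pooled only after lysis. These reveal bead background, cross-reactivity and association in the tube.
6. Precipitate FLAG and blot inputs and precipitates for all three tags. Compare HA divided by recovered FLAG, because Myc can come from the receptor's own cell.
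7. Interpret HA above controls as association between cells, possibly indirect. If it appears only with the Myc copy present, the receptor cell needs its own partner in this assay.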